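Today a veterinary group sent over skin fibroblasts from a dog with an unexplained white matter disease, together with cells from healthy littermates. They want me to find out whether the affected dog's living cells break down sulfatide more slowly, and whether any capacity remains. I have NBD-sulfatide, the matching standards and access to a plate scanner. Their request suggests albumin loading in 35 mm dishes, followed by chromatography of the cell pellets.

Telling a little activity from none will take sensitivity, and pellets are the wrong place to look. Cells shed most of the fluorescent breakdown products, so the chase medium has to be my main sample.

Albumin may also leave me short of substrate. The sulfate group makes this lipid an anion, so a cationic DNA carrier can bring it in. FuGENE HD offers something like three to four times the uptake in mouse astrocytoma cells. It does load fibroblasts, but I can't promise that margin in these. I'll first try both carriers on littermate cells, assess viability and protein-normalized uptake, and look for label in vesicles around the nucleus.

Every subconfluent dish needs 1.5 µL FuGENE HD mixed with 5 nmol NBD-sulfatide already dissolved in 1.5 µL methanol. If I start at nine, the 6-hour pulse at 37 °C ends at three. I can then wash, replace the medium, and collect it at nine the next morning.

After C18 extraction and TLC, I'll scan near 473 nm excitation and 537 nm emission. I'll compare released products, especially galactosylceramide, and check that uneven loading doesn't explain any difference between dogs.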